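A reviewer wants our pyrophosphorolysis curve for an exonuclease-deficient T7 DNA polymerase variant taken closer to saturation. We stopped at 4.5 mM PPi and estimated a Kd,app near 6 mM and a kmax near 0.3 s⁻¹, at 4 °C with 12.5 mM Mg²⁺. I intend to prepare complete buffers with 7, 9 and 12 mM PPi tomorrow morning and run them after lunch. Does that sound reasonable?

Those concentrations are right, but the complete buffers would precipitate long before lunch. Keep PPi with metal-free enzyme–DNA and initiate with Mg²⁺. Supersaturation lasts approximately half a minute, which you should verify in a blank. Your predicted half-lives are around four seconds, so quench everything by 20 seconds.

Add the new rates to your hyperbola as measured. In T7 polymerase, nucleotide release is far slower than reverse chemistry, so a metal-occupancy correction would probably overcompensate. Your variant could differ, so repeat any unexpectedly slow high-PPi point with extra Mg²⁺.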